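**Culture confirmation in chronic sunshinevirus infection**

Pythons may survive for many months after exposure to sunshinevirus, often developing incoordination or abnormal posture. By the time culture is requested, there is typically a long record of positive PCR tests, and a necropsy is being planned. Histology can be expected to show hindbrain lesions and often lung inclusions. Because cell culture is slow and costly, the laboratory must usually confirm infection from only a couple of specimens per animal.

Give the first culture to the oral-cloacal swab with the highest qPCR load in each animal's series. To make that choice possible, swab weekly into buffered saline during life and freeze a portion each time. Consider early dates too, as shedding varies and generally weakens beyond about seven months. Vortex and clarify the chosen fluid, filter it at 0.45 µm, and inoculate viper heart cells in medium containing antibacterial and antifungal agents.

Devote the second culture to a clarified homogenate of pooled liver and kidney, which often yields virus but misses some infected animals. Reserve brain and lung for histology. Although their lesions make them tempting, they are poor sources of culturable virus at this stage, for reasons that remain unknown.

Passage about weekly, and confirm syncytia by supernatant qPCR, using specimens from uninfected animals as controls. After two failures, return to another high-load swab.

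These preferences rest on few animals and may not extend to acute disease. Part of the swab's advantage comes from choosing among many dates, so a single swab taken at death may perform less well.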